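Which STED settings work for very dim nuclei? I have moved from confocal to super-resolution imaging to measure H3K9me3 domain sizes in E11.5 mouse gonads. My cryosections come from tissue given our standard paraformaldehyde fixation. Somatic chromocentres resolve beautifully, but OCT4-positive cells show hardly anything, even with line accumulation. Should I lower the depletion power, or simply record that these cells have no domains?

Change the slide preparation first. Routinely fixed E11.5 germ cells can stain almost negative for H3K9me3 that they still carry, however good the soma looks, and no microscope can recover antibody that never bound. Although it sounds backwards, they need more fixation. Wash unstained sections in PBS, post-fix for 30 minutes at 37 °C (4% paraformaldehyde is a sensible choice), rinse, and stain without heat retrieval. Verify any remaining intensity difference in drying-down nuclear spreads from fresh tissue. Expect somewhat reduced but retained signal, and measure domain sizes in the post-fixed sections.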